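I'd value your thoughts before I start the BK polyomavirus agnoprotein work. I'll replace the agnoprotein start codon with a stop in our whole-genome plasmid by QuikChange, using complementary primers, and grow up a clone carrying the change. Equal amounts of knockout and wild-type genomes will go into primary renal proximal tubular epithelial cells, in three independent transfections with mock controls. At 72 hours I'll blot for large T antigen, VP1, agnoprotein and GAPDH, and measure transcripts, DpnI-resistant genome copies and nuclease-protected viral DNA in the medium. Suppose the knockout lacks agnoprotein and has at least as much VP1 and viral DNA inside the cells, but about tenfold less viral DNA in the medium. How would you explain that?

Normal or raised intracellular VP1 and DpnI-resistant DNA indicate that the knockout enters cells, replicates and expresses late genes. Poor transfection or replication therefore cannot readily explain the shortage in the medium, which points to a later step.

An unintended mutation from copying the plasmid would be shared by all three transfections, since they use one clone. However, QuikChange uses a proofreading polymerase and largely linear amplification, so the chance of a stray change in a 5 kb genome is roughly a few percent or less. That change would also have to cut extracellular virus tenfold while sparing replication and VP1 levels. This is much less likely than an effect of the intended mutation, and sequencing the clone settles it cheaply.

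A subtler limit is that intracellular DNA and VP1 do not prove that particles have assembled. Failed packaging could also reduce protected DNA in the medium, so the exact step needs a further measurement.

The likeliest explanation is that agnoprotein promotes efficient virion release, with viral material retained inside cells in its absence. Normal amounts of nuclease-protected DNA in cell lysates would distinguish this from an assembly defect, and rescue by agnoprotein supplied in trans would confirm the attribution.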